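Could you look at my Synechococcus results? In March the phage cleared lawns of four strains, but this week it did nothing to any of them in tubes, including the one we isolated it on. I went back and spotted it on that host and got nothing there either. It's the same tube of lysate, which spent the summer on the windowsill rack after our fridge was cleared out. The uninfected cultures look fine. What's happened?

Your lysate has almost certainly lost its infectivity on the windowsill. Sunlight damages phage DNA, and months of warmth add to the loss. Failure on the isolation host, both in tubes and on a lawn, points to the stock, and four strains are unlikely to have become resistant together. Your March results still stand, though this week's negatives tell you nothing about host range.

A spot tests only a few microlitres, so there may be survivors. Put the tube in the dark at 4 °C now, and try the following:

- Look for another source, such as an older aliquot, a frozen stock, March plates or a sample sent to a colleague. This is usually the quickest way back.
- Add up to half of the remaining lysate to about ten volumes of exponentially growing isolation host, beside an uninfected control. Keep it under normal growth light, since the infection needs light and the host can repair some UV damage in the phage. Allow two weeks.
- If it doesn't clear, spin out the cells, filter the supernatant at 0.45 µm and pass it onto fresh host, twice if necessary. Spot each passage, because phage can show up on a lawn before a culture visibly lyses.
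- If you get clearing, pick a single plaque, purify it twice more and grow a new stock. Titre it and retest all four strains, and confirm its identity by PCR or sequencing if you handle other phages.

Should a known good stock also fail, check the host by trying a backup culture. If nothing revives and nobody has a copy, you will need to isolate again from the original water or site, treating whatever you get as a new phage. Keep the dead lysate, as it may still yield sequence.

Store the next stock filtered and wrapped in foil in two separate fridges, with aliquots in 15 to 20% glycerol at minus 80 °C. Thaw one to check that it survives freezing.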